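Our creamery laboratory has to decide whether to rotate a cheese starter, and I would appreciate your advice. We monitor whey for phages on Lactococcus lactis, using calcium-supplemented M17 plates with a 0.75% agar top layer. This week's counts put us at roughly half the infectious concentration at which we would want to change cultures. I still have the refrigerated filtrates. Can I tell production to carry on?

That margin is too narrow to trust yet, because top layers of 0.5–0.75% can make titers look several times lower than they are. Retest the filtrates in 0.3% plain agar, with 0.2% and 0.5% beside it, as the benefit is uncertain for your phages. Leave the agarose on the shelf: at equal low concentrations, it can lose plaques and halve their width, or worse. Base your decision on the plateau, where weaker gel brings no further increase. If your action limit was derived from the old plates, recalibrate it before applying it to the new counts.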